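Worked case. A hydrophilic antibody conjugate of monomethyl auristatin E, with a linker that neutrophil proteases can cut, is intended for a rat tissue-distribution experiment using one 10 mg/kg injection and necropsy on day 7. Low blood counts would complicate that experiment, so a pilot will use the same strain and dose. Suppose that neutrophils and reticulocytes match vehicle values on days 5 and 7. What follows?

A negative result obtained early invites caution, since gradual harm may not yet be visible. It misleads, however, only when the conclusion reaches beyond the period observed.

That would happen if this pilot were used to declare cleavage harmless. Acute marrow toxicity appears to reflect hydrophobicity, while cleavage seems to cause mounting injury, best sought on days 22 to 29 of a course of four weekly doses.

This conjugate might well cause such injury, but the distribution experiment ends on day 7, after one injection. Its rats will never receive a second dose or reach a fourth week, and the pilot reproduces their entire exposure. The result would therefore support the conclusion that suppressed counts are unlikely to complicate the work. Proceed at 10 mg/kg without extending the pilot.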